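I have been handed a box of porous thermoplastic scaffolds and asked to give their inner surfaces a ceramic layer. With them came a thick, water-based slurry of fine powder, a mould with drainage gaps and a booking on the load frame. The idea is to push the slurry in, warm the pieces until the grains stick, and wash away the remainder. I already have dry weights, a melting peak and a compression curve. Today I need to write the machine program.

The compression curve gives me a force limit below yield, but force alone will not tell me whether anything went in. Nor can I rely on the grains being much smaller than the pores. While the plunger descends, slurry can enter the scaffold and water can leave the mould. If the water goes first, I will probably just be compacting a stiff cake on top.

That makes speed my main decision. Four millimetres of travel takes two minutes at a routine 2 mm/min, and only two seconds at 120 mm/min. Both runs would end at the same load, but I should expect a meagre coating from the slow one.

I will use displacement control at 120 mm/min, within the useful 100–200 mm/min range, with no gentle final approach. If a spare overshoots, I will lower the stop trigger and keep the speed.

The drainage explanation is unproven, and my slurry may behave differently. I will therefore try several speeds with identical force and heating, pick one where washed, dry weight gain levels off, and cut a piece open.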